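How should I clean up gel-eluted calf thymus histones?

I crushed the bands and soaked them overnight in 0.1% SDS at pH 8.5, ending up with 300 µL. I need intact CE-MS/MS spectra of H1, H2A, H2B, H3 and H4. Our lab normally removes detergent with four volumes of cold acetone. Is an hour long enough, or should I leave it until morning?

Best answer: Change the precipitant to trichloroacetic acid (TCA). With your eluate, acetone risks giving you plenty of H4, no detectable H1, and ladders of +98 Da peaks that split the signal. The ladders likely come from acetone condensing under basic conditions and then modifying the protein. Even a brief incubation on ice may produce them.

For 300 µL, add 100 µL of 100% (w/v) TCA drop by drop to reach 25%. Invert, ice for half an hour, and centrifuge for 10 minutes at 10,000 × g and 4 °C. Draw off the liquid. Acetone should be less risky on this acidified pellet, so rinse it twice with 500 µL, ice-cold, centrifuging for 5 minutes at 16,000 × g and 4 °C each time. Allow 20 minutes of air-drying, dissolve in 100 µL of LC-MS water, and evaporate in a vacuum concentrator. With the acetone gone, redissolve in 50 mM ammonium acetate, pH 9.

This has not been tested widely, so compare gels and spectra against your starting histones, watching H4 recovery in particular.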